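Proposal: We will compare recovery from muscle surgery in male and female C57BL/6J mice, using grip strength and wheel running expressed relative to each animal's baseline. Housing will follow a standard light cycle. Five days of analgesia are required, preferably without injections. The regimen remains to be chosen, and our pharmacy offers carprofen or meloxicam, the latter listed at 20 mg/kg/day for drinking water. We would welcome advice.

Review: The sexes' difference in size is handled by using individual baselines. My concern is that avoiding injections ties medication to thirst, which subsides for about half of each day. Only a drug that persists through that lull can give unbroken cover, and doubling the dose of a short-lived one doubles its peak while adding only about one half-life of cover.

Meloxicam, with a half-life of about 2.3 hours in mice, cannot bridge their daytime rest. The listed regimen is also associated with weaker grip and temporarily reduced running without any surgery, and it makes females sicker than males. You could end up reporting slower female recovery that your treatment had caused.

Please exclude it. Even at the intended intake, daytime concentrations drop beneath the estimated therapeutic range, and five days can produce gastrointestinal inflammation, substantial weight loss and occasionally peritonitis. Neither sweetening nor starting early removes the troughs. Work out a carprofen regimen with the veterinarian, add separate analgesia for surgery and early recovery, and confirm efficacy in this model. If it is unvalidated, check gut histology and plasma at the close of both night and day. Finally, measure grip and running in treated, unoperated mice of each sex.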